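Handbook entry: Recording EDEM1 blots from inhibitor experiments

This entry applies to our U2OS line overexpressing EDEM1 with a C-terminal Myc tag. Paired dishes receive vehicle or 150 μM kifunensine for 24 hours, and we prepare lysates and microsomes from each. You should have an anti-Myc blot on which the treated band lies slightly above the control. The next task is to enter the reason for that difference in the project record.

A higher band can arise from extra sugar, extra polypeptide, or both. Kifunensine preserves mannoses of 162 Da each, totaling 0.8–3.2 kDa if five glycans keep one to four apiece. EDEM1 also sheds its signal sequence slowly, and molecules that keep it are membrane-anchored and roughly 2–4 kDa heavier. These ranges overlap, so size cannot identify the cause. After prolonged dosing, EDEM1 can remain shifted even without N-glycans, which mannose cannot explain.

1. Keep probing for the C-terminal Myc tag, because it is present whether or not the signal sequence has been cut.
2. Denature both lysates and prepare each with and without PNGase F. This is the decisive step, as it takes N-glycans out of the comparison. Load one gel with the digests side by side so that small offsets show. Establish that digestion is complete, because leftover glycans could mimic a polypeptide difference.
3. Subtract the treated-to-control gap after digestion from the gap before it. The result approximates the glycan contribution. If no gap survives, record an N-glycan change and stop.
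4. Otherwise, hold microsomes on ice for 30 minutes in 0.1 M sodium carbonate, pH 11.5, and ultracentrifuge through a sucrose cushion. Released calreticulin and pelleted calnexin show that the separation worked. A retained anchor should raise the proportion of EDEM1 pelleting after treatment.
5. Extract a separate aliquot with 1% Triton X-100. Aggregates pellet too, but generally resist this detergent.
6. Confirm signal retention directly, for example by N-terminal mass spectrometry, because another modification could also slow the band.

Without step 2, record only slower migration, with glycan or polypeptide processing as possible causes. Label delayed cleavage a hypothesis until it is confirmed. Support for the persistent shift is narrow and qualitative, so repeat the digest before extending any conclusion to endogenous EDEM1 or short incubations.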